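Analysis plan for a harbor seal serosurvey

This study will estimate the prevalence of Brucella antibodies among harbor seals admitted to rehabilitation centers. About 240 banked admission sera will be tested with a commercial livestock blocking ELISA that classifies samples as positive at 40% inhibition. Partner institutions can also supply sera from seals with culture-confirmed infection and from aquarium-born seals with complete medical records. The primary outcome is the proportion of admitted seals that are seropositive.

We will fix the serum dilution before testing any survey sample. Livestock dilutions can inflate prevalence in another species, because any serum component that impedes the kit's antibody is scored as inhibition. Excessive dilution loses true positives. The 1:20 dilution provisionally used for dolphins with INgezim Brucella Compac 2.0 cannot be assumed to suit seals.

The positive panel will comprise the culture-confirmed seals. The negative panel will comprise several dozen aquarium-born seals with no wild contact, no compatible clinical history and previous negative serology. Admitted seals of unknown status cannot establish specificity.

Both panels will be assayed in duplicate at 1:5, 1:10, 1:20 and 1:40. We will plot percent inhibition, defined as 100 × (1 − sample optical density / negative control optical density), by panel and dilution. Among dilutions at which no negative reaches 40%, we will adopt the one detecting the most confirmed positives.

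Sensitivity and specificity will be reported with 95% confidence intervals. The choice will remain provisional until checked on independent sera, since selecting and assessing it on the same panels flatters its performance. Survey positives will be interpreted as evidence of exposure only.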